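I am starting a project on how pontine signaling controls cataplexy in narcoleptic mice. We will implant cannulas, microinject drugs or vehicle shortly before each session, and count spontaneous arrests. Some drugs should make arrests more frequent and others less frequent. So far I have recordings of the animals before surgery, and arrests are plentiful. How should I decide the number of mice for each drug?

Each count in such an experiment comes from a mouse that has undergone brain surgery and has just been handled and infused. Together, these can cut arrests by about 95%, to fewer than one in three hours. Intraperitoneal saline does not do this. Stress may be responsible, but the cause is unsettled.

Assume that vehicle sessions will yield 5% of your preoperative count, and check the design at 2% and 10%. The evidence is narrow, so record pilot mice after recovery without infusion and again after vehicle, then substitute your own rate.

For a randomized crossover with 80% power at a two-sided 5% level, calculate n = 7.85 × [1/m + 1/(Rm)] / (ln R)². Here m is each mouse's expected vehicle count summed over sessions, and R is the rate ratio. At m = 0.6, a doubling needs 41 mice and a halving needs 82. Confirm by negative binomial simulation, since session variability adds to these numbers.

Begin with drugs expected to multiply arrests severalfold. Hold the suppressors until you can raise the vehicle rate.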